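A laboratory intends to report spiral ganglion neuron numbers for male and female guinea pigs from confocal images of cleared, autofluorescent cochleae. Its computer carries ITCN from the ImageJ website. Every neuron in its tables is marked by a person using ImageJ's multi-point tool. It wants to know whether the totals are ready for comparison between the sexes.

**When would this installation inflate such totals?**

It would if ITCN did the counting. That download, which has no threshold setting, averages about 1.6 times the manual count on these images, and the remedy is recounting with the UC Santa Barbara version at 0.1.

**Which detail decides this case?**

A person marks every neuron, so the plug-in produces none of the numbers. Merely having it installed changes nothing.

**What should the laboratory do?**

It should describe the counts as manual, apply no correction and compare the sexes as intended.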